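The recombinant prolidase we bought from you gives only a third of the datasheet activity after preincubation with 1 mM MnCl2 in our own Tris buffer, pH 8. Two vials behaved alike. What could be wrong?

The likeliest cause is the manganese activation step. At pH 8, Mn(II) gradually oxidises in air, particularly in warm or stored buffer, and then activates poorly. Make a fresh MnCl2 stock in water and add it just before preincubation. Any brown tint is a warning, although a clear solution can still be affected. Check the Tris pH at working temperature too, since it falls about 0.3 units between 25 and 37 °C, and leave out EDTA, citrate and phosphate, which bind manganese.

Next is a difference from the datasheet conditions. Activation can be slow, so match the stated time, temperature and manganese and enzyme concentrations. Match the substrate, its concentration and the unit definition as well, since rates differ severalfold between dipeptides. Dilute enzyme can also stick to tubes, which 0.1 mg/mL BSA helps prevent if your assay tolerates it.

To tell these apart, run one vial three ways: the exact datasheet protocol, your buffer with fresh manganese, and your current method, each with an enzyme-free blank. If fresh manganese restores activity, oxidation was responsible. If only the datasheet protocol does, it's the buffer or conditions.

If all three are low, the lot, shipping or storage could be at fault, as both vials may share that history. Send us the lot number, storage details and results so we can investigate and discuss replacement.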